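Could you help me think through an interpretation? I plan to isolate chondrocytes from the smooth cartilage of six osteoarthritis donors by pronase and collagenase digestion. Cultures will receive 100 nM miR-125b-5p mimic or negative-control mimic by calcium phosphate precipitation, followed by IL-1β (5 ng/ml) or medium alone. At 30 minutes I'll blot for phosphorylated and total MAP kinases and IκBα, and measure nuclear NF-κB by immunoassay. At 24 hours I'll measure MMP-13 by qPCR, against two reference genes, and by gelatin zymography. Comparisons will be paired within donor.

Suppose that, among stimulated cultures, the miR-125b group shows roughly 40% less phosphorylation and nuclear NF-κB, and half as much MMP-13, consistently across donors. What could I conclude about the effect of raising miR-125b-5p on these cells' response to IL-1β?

The first thing I'd consider is whether the delivery could produce this pattern. Calcium phosphate particles can stimulate chondrocytes, including their MAP kinases and MMP-13, and 100 nM duplex can engage RNA sensors or compete with endogenous microRNAs for Argonaute. However, your control receives the same precipitate and RNA dose. To explain the result, the two preparations would have to differ enough to produce a twofold gap in the same direction across donors. That is unlikely with matched mimic chemistry, and your unstimulated cultures would reveal any substantial difference in basal activation.

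Could the miR-125b cultures simply contain fewer healthy cells? Losing about half the cells could halve the secreted enzyme, but it wouldn't by itself lower phosphorylated relative to total protein, or MMP-13 mRNA relative to two reference genes. Agreement among those measurements points to a smaller response per cell.

The zymogram is also less specific than the qPCR, because MMP-2 digests gelatin strongly and its active form runs near proMMP-13. That would matter if the band were your only evidence, but a matching fall in the specific transcript makes misidentification an unlikely explanation.

You could therefore conclude that raising miR-125b-5p dampens the IL-1β response of these cultured osteoarthritic chondrocytes, reducing early MAP kinase and NF-κB activation by roughly 40% and MMP-13 expression at 24 hours by about half. An effect on both pathways suggests action at a shared upstream step, such as the receptor complex, TRAF6 or TAK1. The experiment doesn't identify the direct target, prove that the signalling change accounts for the whole MMP-13 decrease, or establish what endogenous miR-125b does, but it supports the gain-of-function conclusion you are after.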